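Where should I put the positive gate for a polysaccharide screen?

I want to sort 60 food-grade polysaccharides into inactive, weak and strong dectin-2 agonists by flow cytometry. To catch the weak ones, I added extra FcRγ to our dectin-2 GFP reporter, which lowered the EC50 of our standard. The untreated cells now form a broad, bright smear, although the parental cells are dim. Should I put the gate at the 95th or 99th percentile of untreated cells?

Either gate could hide weak agonists, because your untreated cells are probably already responding to the culture's own glycans. This is not established for every line, so check yours. Grow cells for 48 hours in 25 mM mannose or galactose, then read them after a 16-hour mock stimulation. A drop with mannose alone, sparing an unrelated pathway, supports self-recognition.

Before screening, titrate your standard on both reporters and compare channel capacity, the dose-GFP mutual information maximized over dose probabilities. Despite its lower EC50, the boosted line may separate your categories less reliably.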